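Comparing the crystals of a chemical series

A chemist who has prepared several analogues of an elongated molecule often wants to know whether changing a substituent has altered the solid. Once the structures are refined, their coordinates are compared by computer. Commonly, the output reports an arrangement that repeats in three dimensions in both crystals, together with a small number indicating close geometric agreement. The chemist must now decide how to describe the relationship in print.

The small number refers only to the molecules that were matched. In XPac, alternate molecules can form a shared three-dimensional arrangement, or construct, although those between them are packed differently. Close agreement may thus describe just half of the crystal.

A cluster overlay in Mercury reveals these unmatched neighbours, but has a weakness of its own. For long or flat molecules, the default cluster of 15 may be contained in a double layer and reveal nothing about how successive double layers are placed.

The two calculations are therefore performed together. Select equivalent core atoms in XPac, keep the default tolerances at first, and verify that the construct accounts for each molecule. In Mercury's Crystal Packing Similarity, permit differing molecules and set tolerances of 20% and 20°. Use at least 20 molecules, preferably 30 for strongly elongated ones, and confirm visually that they span more than a double layer.

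The term isostructural is justified when the construct is all-inclusive and the larger overlay is complete. An XPac result alone supports only the phrase "shared 3-D construct". Conflicting results call for a description of both the common part and the remainder.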